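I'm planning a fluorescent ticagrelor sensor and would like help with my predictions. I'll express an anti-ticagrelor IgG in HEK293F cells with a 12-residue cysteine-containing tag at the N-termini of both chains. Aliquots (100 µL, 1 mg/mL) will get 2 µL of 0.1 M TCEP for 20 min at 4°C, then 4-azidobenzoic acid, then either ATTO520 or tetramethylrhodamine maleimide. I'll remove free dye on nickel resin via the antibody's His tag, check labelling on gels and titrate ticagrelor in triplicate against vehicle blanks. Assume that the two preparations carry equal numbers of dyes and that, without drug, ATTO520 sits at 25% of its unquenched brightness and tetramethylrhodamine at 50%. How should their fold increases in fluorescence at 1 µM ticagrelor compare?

Your starting brightnesses set the available range. Complete release from quenching would give fourfold for ATTO520 and twofold for tetramethylrhodamine. If binding recovers a fraction r of the lost brightness, the responses are 1 + 3r and 1 + r, respectively.

Drug could run short if you read the probe undiluted. At 1 mg/mL, IgG is about 6.7 µM, or 13 µM in binding sites, far above 1 µM ticagrelor. At a normal assay concentration of a few to tens of nanomolar, however, drug is in large excess and should saturate an antibody with nanomolar or better affinity.

The reduction could also create unresponsive labels. TCEP is about 2 mM, a 300-fold excess over IgG, so some interchain disulfides may open despite the brief, cold treatment. The azide consumes leftover TCEP, but any exposed hinge cysteines can still take up dye. This background would affect both preparations similarly and is already included in your stated brightnesses, so it should not reverse their order.

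Finally, binding may release the dyes unequally, since some quenching by tryptophans or dye pairing can persist. Tetramethylrhodamine would need to recover over three times as large a fraction of its lost brightness to win. That is possible, but nothing here suggests it.

Expect ATTO520 to give the larger increase at 1 µM, up to about fourfold versus twofold. Treat these as ceilings: half recovery, for example, would give 2.5-fold versus 1.5-fold.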